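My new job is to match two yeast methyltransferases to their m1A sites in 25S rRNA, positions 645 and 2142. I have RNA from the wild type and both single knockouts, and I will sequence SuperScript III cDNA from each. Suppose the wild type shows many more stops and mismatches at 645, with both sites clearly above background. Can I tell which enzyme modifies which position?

These signatures arise when the reverse transcriptase stalls or misreads at m1A, so removing the methyl group removes them. I would be in trouble if I ranked methylation by their strength, because SuperScript III gives much less signal at 2142 than at 645 despite equal methylation. But I only need to see which signature disappears, and that does not depend on which starts stronger. I will calculate stops plus mismatches over arriving reads at both positions in all three strains, then assign each enzyme to the site whose signature vanishes in its knockout.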